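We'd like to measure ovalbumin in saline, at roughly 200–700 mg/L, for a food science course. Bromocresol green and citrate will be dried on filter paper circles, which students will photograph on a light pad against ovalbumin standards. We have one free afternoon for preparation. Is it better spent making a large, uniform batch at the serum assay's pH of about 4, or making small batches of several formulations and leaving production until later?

A large batch would commit you to settings that were worked out for a different medium. Once an indicator is dried on paper, its best working conditions can move away from those used in a tube. No one has pinned down the reason, and arguing from the solution pKa can lead you to a handsome blank with a feeble response.

Here the serum assay's pH is the untested assumption. You could end up with hundreds of uniformly insensitive circles and conclude that ovalbumin barely binds the dye. Proteins do differ in dye binding, so I can't promise that the behaviour of bovine albumin will carry over, but it's a good reason to make the small batches.

With bovine albumin on filter paper, bromocresol green can give two to three times the slope at pH 5 as at pH 4. Make circles with 2.5 mM dye in 10 mM citrate at pH 4, 5 and 6. Run triplicate ovalbumin calibrations on all three that afternoon, reading the red channel after 15 minutes. Add a 50 mM set at pH 5 to check buffer strength, but don't assume that stronger is safer: with bovine albumin it costs about a third of the slope, and 100 mM bends the line. Scale up whichever formulation is steepest while remaining straight over 200–700 mg/L.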